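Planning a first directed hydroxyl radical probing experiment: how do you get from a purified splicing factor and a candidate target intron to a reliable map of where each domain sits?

Tether iron to one domain at a time and map where each cuts. First remove native reactive cysteines, then make two or three single-cysteine variants per domain, at exposed positions beside the RNA-binding surface. Remove reductant, label with tenfold excess Fe-BABE, desalt, and confirm labelling, binding and splicing activity.

Bind about 50 nM RNA with just enough protein to shift it, in HEPES/KCl with competitor tRNA and no glycerol. Add fresh 5 mM ascorbate and 0.05% peroxide for 1 to 10 minutes on ice, leaving most RNA intact. Quench with thiourea and run primer extensions beside sequencing ladders. For a loosely specific factor, test whether 9% nuclear extract improves contrast, since its proteins probably mask weak sites. Start there with 100 nM RNA and about 1 µM conjugate.

Include mock-labelled cysteine-free and no-reagent controls in each condition. Trust clusters that recur in three experiments and vanish when the binding site is mutated. Strong cuts lie within roughly 20 Å of the tether, so combine positions to place each domain.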